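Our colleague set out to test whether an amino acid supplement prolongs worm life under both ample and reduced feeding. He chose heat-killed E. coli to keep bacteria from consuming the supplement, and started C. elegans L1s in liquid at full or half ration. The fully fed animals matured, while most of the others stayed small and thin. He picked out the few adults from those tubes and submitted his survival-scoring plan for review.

Those few adults are a biased cohort, so he should restart. The thin animals are probably dauers, which he can confirm by a sample's survival in 1 percent SDS. Halving heated food can be enough to arrest development, although live food tolerates far greater dilution. He should grow all larvae at full ration, wash them as young adults, and then assign food levels and supplement. The arrest threshold is not well established, so any earlier restriction requires a pilot showing that nearly all larvae mature on that amount of his batch.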